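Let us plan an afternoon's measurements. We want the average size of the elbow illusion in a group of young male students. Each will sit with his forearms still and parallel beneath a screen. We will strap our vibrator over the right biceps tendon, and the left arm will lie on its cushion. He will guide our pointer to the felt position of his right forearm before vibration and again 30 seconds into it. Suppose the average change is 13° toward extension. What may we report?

You may be wondering about that left arm, so recall when it causes trouble. If both forearms are hidden, motionless and parallel, and both biceps are being vibrated, the right elbow's illusion comes out about a fifth smaller, a loss of some 2–3°. Answering with a pointer does not prevent this. In such an experiment, we would remove most of the influence by turning the left forearm outward to make a right angle with the other, without raising or lowering it.

Now count the vibrators in our plan. There is one, and it is on the arm being judged. The reduction comes from adding a second vibrator. When the left arm is simply resting, its posture makes little difference to the average judgement, so we gain little by rearranging the cushions. Adding two or three degrees to our answer would actually introduce an error.

We therefore take the change from the unvibrated judgement in the usual way, and report the 13° as the ordinary one-arm illusion.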